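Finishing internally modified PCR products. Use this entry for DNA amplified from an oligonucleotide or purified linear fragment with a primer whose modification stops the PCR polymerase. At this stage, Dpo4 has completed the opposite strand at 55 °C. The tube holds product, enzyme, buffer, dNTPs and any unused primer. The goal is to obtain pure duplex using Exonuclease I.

1. Consult a SYBR Gold-stained denaturing gel of the PCR product. Direct digestion is appropriate only when primers are undetectable.
2. Otherwise, column-purify straight from 55 °C to remove polymerase and dNTPs. At 37 °C, Dpo4 can convert loosely paired primers into duplex dimers before the single-strand-specific nuclease destroys them.
3. Digest the eluate in 1X ThermoPol buffer, which restores the necessary magnesium. Surviving primers can no longer be extended.
4. Compare gels before and after digestion for new short species, because support for this precaution is limited and qualitative.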